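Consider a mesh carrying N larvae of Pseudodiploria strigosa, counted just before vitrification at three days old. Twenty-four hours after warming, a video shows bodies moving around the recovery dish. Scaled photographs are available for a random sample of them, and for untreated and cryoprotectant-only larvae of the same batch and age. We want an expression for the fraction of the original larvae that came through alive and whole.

Let S count only normally shaped, forward-swimming bodies. Suppose W larvae survive whole, while others crack and leave F pieces that also meet this standard, as apparently can happen. Then S = W + F, and

S/N = W/N + F/N.

Thus S/N is an upper bound on the desired fraction, however accurate N is. Finding S < N does not establish F = 0, since deaths lower W.

Size supplies the missing information, because splitting adds bodies without adding tissue. A larva divided into k equal pieces gives each 1/k of its volume, yet length falls only with the cube root. Halves remain about 80% as long and easily escape notice.

We therefore fit ellipses to about 100 bodies per group and compute V = (4/3)πb²c from the long and short semiaxes, b and c. Report S/N with the warmed-to-untreated ratio of median volumes. A ratio well below one, unexplained by cryoprotectant alone, suggests F > 0.

Dividing total swimming volume by that expected from N controls gives

R = (S/N) × (mean swimmer volume/mean control volume).

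R estimates tissue recovery, including pieces, so it is not W/N. It remains unvalidated, and its consistency should be checked across meshes.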